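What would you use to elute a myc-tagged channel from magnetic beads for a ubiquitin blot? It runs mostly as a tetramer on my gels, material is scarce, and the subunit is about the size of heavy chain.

I'd elute in SDS sample buffer without reducing agent, then reduce the eluate once it's off the beads. SDS gives the best recovery from scarce material, and leaving out DTT keeps most heavy chain behind if the antibody is covalently coupled, so use coupled beads. Anti-myc nanobody beads are even better, as they have no conventional heavy chain.

Move the beads to a fresh low-binding tube at the last wash. Add 20 µl of 2x buffer, shake at 50°C for ten minutes, collect on the magnet and repeat with 10 µl. Pool, add fresh DTT to 100 mM and incubate at 37°C for 30 minutes. Avoid boiling, which often aggregates channels.

Although the tetramer runs clear of heavy chain, I'd aim for monomer. A ubiquitinated tetramer transfers poorly, and its smear is hard to tell from aggregate or modified partners. Test a little input lysate at 37, 50 and 70°C with DTT, plus 6 to 8 M urea at 37°C, and blot for myc. If tetramer persists, try longer in 2x buffer. Treat your eluate with whichever gives the most monomer without losing signal. Ubiquitinated forms should then start about 8 kDa above the subunit.

The alternatives depend on what gives you trouble:

- If the tetramer won't dissociate, run a 3 to 8% Tris-acetate gel and wet transfer overnight. A blank there is inconclusive until you can probe monomer, since the tetramer might hide ubiquitin even while myc shows.
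- If heavy chain still shows, use a ubiquitin antibody from another species with a cross-adsorbed secondary, or a directly HRP-conjugated primary.
- If you need native channel, elute twice with 0.5 mg/ml myc peptide in detergent-containing buffer at 37°C, accepting lower recovery.
- If SDS releases too much background, try 0.1 M glycine at pH 2.5 with detergent and neutralize immediately.

Keep fresh 20 mM NEM in the lysis buffer to block deubiquitinases, and include an untagged control. To show that ubiquitin is on the channel itself, lyse in 1% SDS and dilute tenfold into Triton buffer before the IP. Probe for ubiquitin first, since the stronger myc signal better survives reprobing.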